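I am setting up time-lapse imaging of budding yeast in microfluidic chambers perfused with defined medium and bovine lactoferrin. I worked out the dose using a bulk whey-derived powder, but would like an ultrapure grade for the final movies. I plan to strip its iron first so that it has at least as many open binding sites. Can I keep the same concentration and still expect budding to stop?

Lactoferrins with equal room for iron can differ greatly in antifungal strength, probably because some contain potent fragments. Even stripped, an intact grade might need around sixteen times your dose, although that figure rests on few products.

First, compare both materials on a gel, overloading to 100 μg per lane to reveal fragments. Next, make untreated, stripped and iron-loaded versions of each, and reassay protein after dialysis. Perfuse doubling concentrations up to about 1 mg/ml. Judge iron dependence within each material, and set your replacement dose from the stripped ultrapure series itself.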